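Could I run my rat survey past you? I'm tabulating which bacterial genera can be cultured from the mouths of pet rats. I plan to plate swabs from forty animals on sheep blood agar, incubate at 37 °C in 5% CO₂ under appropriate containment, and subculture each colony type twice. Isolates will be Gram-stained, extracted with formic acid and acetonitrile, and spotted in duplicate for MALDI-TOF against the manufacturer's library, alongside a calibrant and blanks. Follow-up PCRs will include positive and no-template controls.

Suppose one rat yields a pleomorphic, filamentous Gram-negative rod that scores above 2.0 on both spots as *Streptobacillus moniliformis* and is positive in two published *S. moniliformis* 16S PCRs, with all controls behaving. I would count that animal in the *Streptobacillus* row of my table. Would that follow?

What matters here is how finely your tests discriminate compared with how fine a claim your table makes. Streptobacillus moniliformis has close relatives, including the rat-associated S. ratti and S. notomytis. Their 16S sequences differ by roughly a few percent at most, which could leave a twenty-base primer with one mismatch or none. Both PCRs might therefore amplify a relative, and a MALDI library with sparse coverage could give that same relative the name of its nearest entry, though some labs find such misidentification and others do not. Agreement would not securely establish the species, but each of those alternatives still belongs in your Streptobacillus row.

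An error would have to come from another genus. That organism would need to match many abundant protein masses well enough to score above 2.0, carry suitable sites for both primer pairs, and share the pleomorphic, filamentous appearance. Related oral organisms such as Leptotrichia could conceivably cross-react in a PCR, but they generally prefer anaerobic conditions and should give distinctly different protein spectra.

Carryover from the swab is also a poor explanation. PCR can detect a handful of DNA copies, whereas MALDI needs very roughly a hundred thousand cells or more and mainly reports the dominant organism. After two subcultures, nongrowing material would be diluted far below that level. Stray amplicons could not produce the spectrum either, and your clean controls argue against reagent contamination.

Growth rate is a real limitation in the other direction. Streptobacillus may need roughly two or three days to form small colonies, while other mouth bacteria can crowd a plate overnight. You could therefore miss some carriers, but that cannot undermine an isolate you actually recovered, and your table is explicitly about what can be cultured.

Yes, I would count that animal in the Streptobacillus row as planned. I am confident that the risk of a wrong genus assignment is very small, and the remaining uncertainty about the species does not affect the entry you intend to make.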